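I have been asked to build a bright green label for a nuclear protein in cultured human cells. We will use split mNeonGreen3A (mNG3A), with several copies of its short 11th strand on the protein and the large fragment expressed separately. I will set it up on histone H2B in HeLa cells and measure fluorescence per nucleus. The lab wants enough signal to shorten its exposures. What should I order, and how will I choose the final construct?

The usual approach is to paste the native strand in several times, but on H2B in HeLa cells four copies give only about a third more light than one. It is tempting because a single complemented copy nearly matches the intact protein. I would be lengthening the tag for very little, so the strand itself needs changing.

First, I will delete residues 14–16, the Asp-Met-Met tail, from every repeat. Each new C-terminus gets either one or two aspartates, and I will make both versions with and without tyrosine in place of phenylalanine 12. That gives four candidates.

Second, I will build each at the length we intend to use, along with a native array of that length. Single strands cannot tell me how well repeats add up.

Third, I will express them side by side with a reference fluorophore. For up to four copies, I can transfect 100 ng of tag plasmid and 400 ng of large-fragment plasmid per well of a 24-well plate, without assuming that this fills every repeat. H2B already provides a suitable fusion partner, and ΔSUMOstar would also do for a plain cell label.

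Fourth, I will subtract background, divide green by reference in each cell, and rank the constructs. I will also inspect the highest expressers for aggregates, since an optimized red strand can behave at four copies yet clump at eight when strongly expressed.

I should tell the lab to expect a little over double the single-copy signal from four redesigned copies. At eight copies, stably expressed, the best redesign is roughly nine times as bright as the native eight-copy array, which is well worth the cloning.

I will order the four candidates and the native control as eight-copy arrays, and adopt the brightest candidate that beats the control without aggregating.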